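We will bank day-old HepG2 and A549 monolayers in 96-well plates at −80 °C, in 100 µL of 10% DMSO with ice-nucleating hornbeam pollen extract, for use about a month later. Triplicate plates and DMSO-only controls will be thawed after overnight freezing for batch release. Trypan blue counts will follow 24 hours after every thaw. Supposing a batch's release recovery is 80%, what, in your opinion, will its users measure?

Users should measure recovery close to the release figure, as a rough estimate 70–80%.

The question is whether an overnight test can represent a month in storage. Most freezing injury occurs during ice formation, cooling and thawing, and the release plates experience all of these. The pollen extract acts during cooling, by limiting supercooling, so its benefit is already captured. Counting 24 hours after every thaw also means that delayed death is included equally in both figures.

Cells do deteriorate slowly at −80 °C, which is above the glass transition of the concentrated DMSO solution, at roughly −120 °C. For that to make the release figure misleading, however, a substantial fraction would have to be lost within four weeks. HepG2 and A549 are robust lines, and in 10% DMSO at a steady −80 °C, serious losses generally take many months. Any decline over one month is likely to be comparable to the ordinary scatter between plates and trypan blue counts.

The overnight thaw is a reasonable release test for a bank used this soon.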